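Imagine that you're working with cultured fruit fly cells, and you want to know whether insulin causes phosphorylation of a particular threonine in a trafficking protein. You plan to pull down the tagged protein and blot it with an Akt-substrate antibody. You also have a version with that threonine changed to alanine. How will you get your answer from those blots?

Compare insulin's effect on both versions, and never discard the threonine just because a band remains. Other sites can supply that signal. On SIK2 overexpressed in mouse hepatocytes, removing the glucagon-induced band takes three or four substitutions. Your fly protein needs its own check, so express it near native levels, divide phospho-signal by total recovered protein, and subtract basal from stimulated. If the mutant's induction drops to background, the signal needs that threonine. If induction persists, keep the threonine, map other responsive sites by mass spectrometry, confirm them on endogenous protein, and mutate them together.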